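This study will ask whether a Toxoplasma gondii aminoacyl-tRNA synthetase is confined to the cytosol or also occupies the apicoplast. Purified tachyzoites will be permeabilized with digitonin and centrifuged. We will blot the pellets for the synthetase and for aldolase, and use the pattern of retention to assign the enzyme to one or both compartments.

Aldolase release alone will not define complete extraction. In Plasmodium falciparum KAE609/saponin assays, 100 nM drug can clear aldolase while leaving part of another cytosolic enzyme, which 1 µM releases fully. That is a reason to check our digitonin extraction. We will compare no detergent, the lowest concentration that clears aldolase, and several higher concentrations, also probing a soluble apicoplast marker. We will judge from the strongest extraction that retains this marker. Synthetase lost there will be scored as behaving cytosolically, and any retained pool will go forward to imaging.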